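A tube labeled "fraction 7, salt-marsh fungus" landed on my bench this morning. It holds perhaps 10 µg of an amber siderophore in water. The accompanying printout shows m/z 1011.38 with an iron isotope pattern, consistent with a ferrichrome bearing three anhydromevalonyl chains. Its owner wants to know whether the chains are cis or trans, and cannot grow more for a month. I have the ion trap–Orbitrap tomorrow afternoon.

I must strip out the iron before fragmenting anything. The intact complex would look about the same with either geometry, but the bare ligand should answer the question and spare me a degradation.

Today I will try a quarter of the tube with excess 8-hydroxyquinoline, allowing 30 minutes at 60 °C. After five rounds of chloroform extraction, the aqueous part goes onto C18 for desalting. Tomorrow my target is the protonated ligand at 958.47, first at 35% normalized collision energy and then at neighboring energies.

What leaves most readily? For cis, it should be the acyl chains, 112.052 Da at a time, with little else happening. For trans, I expect many fragments, including a tall 828.399 where hydroxyornithine (130.074 Da) has left the ring and all three chains remain. I will set resolution near 100,000 so that I cannot mistake the minor cis loss of acyl plus water, 130.063 Da, for it.

My reply will say "assigned by MS/MS." Few known compounds back this distinction, so a blended pattern will need reference samples.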